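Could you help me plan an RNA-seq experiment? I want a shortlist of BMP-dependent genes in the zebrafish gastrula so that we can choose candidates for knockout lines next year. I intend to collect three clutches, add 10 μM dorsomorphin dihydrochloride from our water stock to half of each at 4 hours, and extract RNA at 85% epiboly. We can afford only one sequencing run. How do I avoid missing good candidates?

Most people would dose the eggs as collected and spend more on read depth, but extra reads cannot make up for poor inhibition. With chorions on, this treatment reportedly loses much of its effect, so real targets could drop off your shortlist. Dechorionate both halves of each clutch first, then add drug or water at 4 hours. Before sequencing, confirm moderate dorsalization in siblings by loss of ventral cyp26a1. The warning rests on a single unquantified observation, which you can test by also staining treated and untreated siblings left intact.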